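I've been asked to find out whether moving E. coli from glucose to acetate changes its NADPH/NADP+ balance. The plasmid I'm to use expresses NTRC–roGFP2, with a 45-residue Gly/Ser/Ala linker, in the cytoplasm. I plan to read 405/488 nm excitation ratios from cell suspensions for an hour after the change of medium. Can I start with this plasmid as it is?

The linker makes me pause, because I know where it causes trouble. When this version is given a targeting peptide, it fails to accumulate in human mitochondria or plant chloroplasts, and those jobs call for the 30-residue version.

But my sensor will be made in the bacterial cytoplasm and will stay there. It has no organelle to enter. Both versions express in E. coli, and they respond essentially the same to NADPH in vitro, so recloning would gain me nothing.

My effort belongs in the usual controls. I'll subtract the background from cells without the sensor, and set the limits of the ratio with dithiothreitol for full reduction and peroxide for full oxidation. I also want an inactive version with the same linker and the reductase's four active-site cysteines changed to serines, since responding to those two reagents doesn't demonstrate NADPH sensing. Cells moved into fresh glucose medium will be read at the same times as the acetate cells.

I'll transform with the 45-residue plasmid and go ahead.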